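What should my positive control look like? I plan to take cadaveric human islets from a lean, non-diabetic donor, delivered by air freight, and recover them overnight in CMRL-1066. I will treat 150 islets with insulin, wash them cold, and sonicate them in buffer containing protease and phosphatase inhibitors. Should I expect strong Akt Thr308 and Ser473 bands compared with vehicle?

**Best answer:** Most people would worry about losing phosphate during lysis, but your cold wash and inhibitors cover that.

I would look earlier, at how much the living tissue endures before you test it. Cells react to being cut out and moved, and that reaction can silence the behaviour you want. In chick retina, merely leaving corners on a dissected piece can launch a wave that suppresses light responses throughout it, probably through slight injury. Your islets face digestion and a flight, so both bands might stay near baseline, leaving you blaming good antibodies.

Human islets prepared this way can be resistant to insulin and IGF-1 whatever the donor's health. Sustained mTOR/S6K1 feedback below the receptor contributes, possibly because of handling, so extra insulin may not help. Not every lab sees this, so check yours. Add arms with 100 ng/mL IGF-1, MSDC-0160 to lower mTOR activity, and both together, for 90 minutes at 37°C. Pilot 10, 20 and 50 µM MSDC-0160. In resistant islets, the combination should beat IGF-1 alone at both sites while phospho-S6 falls.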